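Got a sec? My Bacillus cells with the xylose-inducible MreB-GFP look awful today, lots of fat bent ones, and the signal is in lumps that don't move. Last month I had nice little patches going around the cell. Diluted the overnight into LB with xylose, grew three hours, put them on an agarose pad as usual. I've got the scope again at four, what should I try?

My best bet is too much MreB-GFP, which gives both static lumps and fat cells. Restart now in warm LB with your usual xylose, a fifth of it and a twentieth. Add 10 to 20 mM MgSO4, which supports rod shape, and aim for an OD600 of 0.2 to 0.4 at four. Use an uninduced starter if possible, since fat cells take generations to recover.

Compare the tubes with these causes in mind:

- If lower xylose fixes it, it was overexpression. Check whether the stock changed or the overnight contained xylose.
- If all three recover, suspect low magnesium in the LB or a tired starter. Keep the magnesium and dilute a fresh overnight at least 1:200 in future.
- If none recovers, the strain may have changed, especially on an old plate. Streak from the freezer tonight and compare with the parent.

Oxygen starvation under the coverslip also stalls and delocalizes MreB, though it wouldn't explain the shape. Keep cultures shaking until you mount them, use a warm pad made with dilute medium, leave air beside it, and image within ten minutes. A frame every one to two seconds for a minute will show movement.

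Check each tube by phase contrast at half past three, and start with the lowest xylose that gives slim rods.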